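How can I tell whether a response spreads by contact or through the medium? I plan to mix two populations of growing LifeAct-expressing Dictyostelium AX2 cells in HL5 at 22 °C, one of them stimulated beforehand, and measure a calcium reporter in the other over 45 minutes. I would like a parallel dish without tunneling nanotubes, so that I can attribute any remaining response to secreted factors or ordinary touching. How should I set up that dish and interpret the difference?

The usual choice would be latrunculin B, since nanotubes are built on F-actin, but in your cells it adds tubes. At 10 µM they become over ten times as common, connecting about a third of the cells. You could therefore credit secretion with a response that spread through a highly connected culture. Latrunculin A is unlikely to rescue the design, as tubes still appear at 5 µM, though that rests on images without counts.

Use 50 µM cytochalasin D, which leaves no detectable tubes, and validate it first.

1. Prepare four dishes with equal DMSO: vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and both drugs. Treat for your planned 45 minutes.
2. Count tubes in living cells, because fixation damages them. Use brightfield or a membrane stain imaged promptly, so that detection does not depend on F-actin.
3. Look hardest at the dish with both drugs. Untreated cultures have only about one tube per hundred cells, so suppression is convincing only where tubes would otherwise be plentiful.
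4. Wash out the drugs and check that shape and movement return. Nobody can yet promise that cells stay healthy at this cytochalasin dose.

A response that persists without tubes does not require them. A weaker response is ambiguous, because cytochalasin D can also affect motility and engulfment. Test secretion separately with cell-free conditioned medium.

Why would an actin inhibitor produce more tubes? The cause is unknown. Slowed cells may just break fewer connections. Microtubules might support the treated tubes, but only images suggest that. The increase itself is clear, and most of it disappears within 30 minutes of washout.

If tubes persist or rise with latrunculin B, vanish from both cytochalasin dishes, and the cells recover, run your signaling experiment with cytochalasin D. Otherwise, change the dose or inhibitor first.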